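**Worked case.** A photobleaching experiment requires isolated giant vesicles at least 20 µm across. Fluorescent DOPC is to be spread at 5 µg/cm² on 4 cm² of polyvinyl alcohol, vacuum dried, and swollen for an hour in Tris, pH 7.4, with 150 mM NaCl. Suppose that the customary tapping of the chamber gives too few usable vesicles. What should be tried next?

A poor harvest invites more force, but a release method also depends on how the material sits on its support. Where growth leaves the pieces crowded and anchored, jolting tends to remove them in groups, and greater force may damage them.

Here the buffer determines that arrangement. In low salt, DOPC forms separate, closed spheres that a tap will free. At physiological salt it forms crowded, attached hemispheres, which tapping releases as dense clusters. Effects on membrane stiffness and bilayer spacing are a possible explanation. Since the vesicles still grow large, blaming poor swelling would be a mistake. Escalating to sonication would sacrifice the size required, because even a few seconds produces smaller vesicles with internal tubules and attached debris.

The next attempt should use less lipid and gentle flow. A starting load of 1.3 µg/cm² over 4 cm² requires 5.2 µl of a 1 mg/ml solution, spread uniformly. Dry it under vacuum for at least two hours and swell in 1 ml of buffer. Without knocking the chamber, gently pipette 200 µl up and down just above the surface. Transfer with a cut tip to glass pretreated for five minutes with 3 mg/ml beta-casein. Inspect the vesicles there, and reduce the load further if clusters persist.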